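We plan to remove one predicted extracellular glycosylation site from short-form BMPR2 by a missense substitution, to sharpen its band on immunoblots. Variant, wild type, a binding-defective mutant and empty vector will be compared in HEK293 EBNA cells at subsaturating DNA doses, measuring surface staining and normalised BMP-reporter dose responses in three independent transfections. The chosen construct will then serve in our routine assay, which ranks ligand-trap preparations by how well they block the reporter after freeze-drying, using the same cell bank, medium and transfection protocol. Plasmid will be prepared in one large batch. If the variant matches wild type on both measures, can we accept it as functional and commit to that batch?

We first ask what functional has to mean here: the construct must support a BMP response that lets us rank ligand traps in these cells. Losing a glycan, or changing the residue itself, could impair folding, trafficking or ligand binding. Surface staining addresses delivery, and the reporter dose responses address signalling. Heavy overexpression could conceal a partial defect, but we are using subsaturating DNA doses and comparing whole curves.

The most plausible false match comes from the cells' own BMP receptors. HEK293 cells respond to BMPs without added BMPR2, so a dead variant could resemble wild type if neither contributed much signal. In that case, though, both would also resemble empty vector. That control, together with the binding-defective mutant, already tells us whether the response depends on ligand binding to the introduced receptor, so this failure would be visible in the planned comparison.

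Could a real match fail to carry over? The glycan might matter in another cell type, at native expression, or in the long isoform. Our routine assay ventures into none of these, since it keeps the construct, cell bank, medium, transfection protocol and reporter. The traps also act by sequestering ligand, and every preparation is read against the same receptor. A sensitivity difference small enough to escape three transfections might shift the apparent potencies slightly, but is unlikely to reorder them.

That leaves the batch itself. Scaling up a plasmid does not change how the cells process its product, and a single preparation removes a source of variation between runs. The band may sharpen less than we hope, because the site is only predicted and other glycans may remain, but that would not compromise the ranking.

If the variant matches wild type, with the planned controls separating as intended, there is little risk in accepting it as functional for this assay. We can commit to the batch.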